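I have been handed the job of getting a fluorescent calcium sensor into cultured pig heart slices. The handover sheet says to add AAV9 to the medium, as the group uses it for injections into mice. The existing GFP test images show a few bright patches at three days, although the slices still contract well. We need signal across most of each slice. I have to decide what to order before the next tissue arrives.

My first thought is to cut thinner slices, but that assumes the vector works once it reaches a cell. Success after injection into mice does not establish that. In human renal cultures, AAV9 misses almost everything even in a flat layer, while AAV6 labels nearly the whole layer and much of an organoid. AAV6 is also a strong candidate for cultured heart slices. The evidence is limited, so I need my own pilot.

I will order matching GFP cassettes in AAV6, AAV2 and AAV9. I will estimate cell number from a spare slice and use 100,000 vector genomes per cell as a provisional dose. Multiplying those and dividing by the titre per mL gives my volume. Neighbouring slices will get one capsid each, and another will get nothing, to show autofluorescence.

At 72 hours I will count positive cardiomyocytes in cross-sections, since a glowing surface could fool me. Then I will retest the winner with the actual sensor and find the lowest adequate dose that preserves viability and contraction. Slice thickness can wait until then.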